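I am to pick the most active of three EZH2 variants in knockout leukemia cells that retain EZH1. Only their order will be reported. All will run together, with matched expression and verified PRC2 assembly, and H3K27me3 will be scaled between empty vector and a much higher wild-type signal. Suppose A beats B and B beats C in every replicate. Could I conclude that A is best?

My baseline may not be idle, and a control that adds signal makes effects look smaller. In airway DNA damage assays, for instance, the repair inhibitors raise damage in the controls themselves and can obscure a chemical's effect. Here EZH1 goes up after knockout and down with active or inactive EZH2, probably leaving extra methylation in the empty-vector cells. Percent activities would call for a catalytically dead rescue as zero.

To change an order, though, the error would have to let one variant overtake another. Within a replicate, I subtract the same number from all three and divide by the same positive number, so none can. I will keep empty vector and, given that result, choose A.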